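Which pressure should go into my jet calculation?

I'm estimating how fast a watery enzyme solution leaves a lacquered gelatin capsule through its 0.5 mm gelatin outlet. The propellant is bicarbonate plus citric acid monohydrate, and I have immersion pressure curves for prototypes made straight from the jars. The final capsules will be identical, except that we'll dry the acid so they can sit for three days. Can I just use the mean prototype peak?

Each peak marks where rising pressure overtook an outlet that was apparently softening in the bath. Dried acid lacks water that helps it react, so your final capsules would open later, perhaps 60% lower. Ideal jet speed is √(2ΔP/ρ), for pressure difference ΔP and liquid density ρ, so you would lose over a third of it. Keep the monohydrate, and do the filling and foil sealing at 15–19% relative humidity. If drying is mandatory, protect the outlet until pressure has built. These estimates are rough, so calculate from at least five stored capsules' peaks.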